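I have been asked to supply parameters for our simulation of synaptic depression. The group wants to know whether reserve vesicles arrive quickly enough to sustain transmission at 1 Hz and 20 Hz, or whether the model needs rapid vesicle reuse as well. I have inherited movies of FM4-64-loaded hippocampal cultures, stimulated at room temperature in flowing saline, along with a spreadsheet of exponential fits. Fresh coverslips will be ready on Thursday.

Those fits count fusions only if dye escapes before the membrane is retrieved. FM4-64 leaves membranes slowly, and perfusion removes only what has dissolved. Roughly, k(observed) = f × k(true), where f is the fraction lost per fusion. If half stays behind, I will halve the supply rate and might invoke reuse needlessly. I need new recordings.

After loading, I will wash with about 1 mM Captisol, a β-cyclodextrin scavenger. Above all, I will keep it flowing, with glutamate receptor blockers, through the baseline and every train. A wash cannot capture dye exposed later.

I will record a few minutes of baseline and reject runs losing over about 1.5% per minute, remembering that applying this to single boutons disproportionately excludes dim ones. Each run will end with 100 seconds at 20 Hz. I will subtract what remains and normalize to baseline.

Next I will calculate k = −(dF/dt)/F, dividing each window's loss rate by its starting fluorescence. Windows will span about 20 seconds at 20 Hz and 90 seconds at 1 Hz. Only constant k justifies a single exponential.

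Other labs report mixed results, so I must check clearance here by comparing FM4-64 alone, FM4-64 with Captisol, and faster-dissociating FM2-10 with Captisol. If FM2-10 is still faster, clearance needs improving first. A brief train, measured between the surrounding rests, should also match the start of a long train in fractional loss per second of stimulation.

At 20 Hz, I expect a time constant near 30 seconds. That mainly reflects reserve recruitment, which the model needs, because the readily releasable pool empties within seconds. At 1 Hz, k should fall three- to fourfold over 25 minutes as quickly mobilized vesicles destain first, so I will supply it by window. The inherited rates are not directly comparable and will stay out of the model.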